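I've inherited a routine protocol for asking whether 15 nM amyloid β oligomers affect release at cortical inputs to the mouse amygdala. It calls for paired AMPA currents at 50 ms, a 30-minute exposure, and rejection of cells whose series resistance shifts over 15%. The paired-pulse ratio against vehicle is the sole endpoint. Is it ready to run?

Deteriorating access would be most people's concern, but the rejection rule handles that. What bothers me is having a single witness that the treatment might also influence. If its reporting shifts against the event it reports, I see nothing.

The witnesses here are AMPA receptors. Desensitized at rest by oligomers, they might bias the ratio upward just as increased release drives it down, and I'd declare these terminals spared. The evidence is unreplicated and from CA1, with labs divided on whether desensitization normally reduces the ratio. For amygdala, I can only suspect and check.

So the protocol needs additions. A steady ratio can't exclude a change in release, whether the rise possible at low doses or the fall at higher ones. I'll make FM1-43 unloading the main test. A supporting arm will have desensitization blocked with 100 µM cyclothiazide in both groups, with time-matched slices lacking the drug to show what it contributes.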